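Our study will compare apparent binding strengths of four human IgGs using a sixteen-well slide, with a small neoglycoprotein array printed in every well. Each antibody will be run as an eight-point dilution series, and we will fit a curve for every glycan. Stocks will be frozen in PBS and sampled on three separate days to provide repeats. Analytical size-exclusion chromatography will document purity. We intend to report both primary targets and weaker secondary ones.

Sample handling will be settled before any curve is fitted. Plain-PBS freezing can give IgG false, selective-looking binding that increases with each cycle despite normal chromatography. Every well in a dilution series draws on the same stock, so titration cannot establish that a secondary target is real.

We will reserve unfrozen material from each clean preparation. Before freezing, the working stock will receive one part 10% bovine serum albumin (BSA) to nine parts antibody, which reduces these artifacts. Concentrations will be measured beforehand and multiplied by 0.9. Each day will use a new aliquot from −80 °C.

An initial run will compare unfrozen, plain-frozen and BSA-frozen portions of each antibody and a protein-specific control, with one thaw for frozen portions. The print will include dinitrophenylated BSA and the α2-8, α2-4-linked Kdo trisaccharide as indicators of freezing artifacts.

Spots that appear only after plain freezing will be flagged. If they also appear with BSA, we will change to 0.2 M trehalose and recheck, or work unfrozen. Suspect binding in unfrozen material will prompt repurification. Curves will be fitted from preparations that pass this comparison.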